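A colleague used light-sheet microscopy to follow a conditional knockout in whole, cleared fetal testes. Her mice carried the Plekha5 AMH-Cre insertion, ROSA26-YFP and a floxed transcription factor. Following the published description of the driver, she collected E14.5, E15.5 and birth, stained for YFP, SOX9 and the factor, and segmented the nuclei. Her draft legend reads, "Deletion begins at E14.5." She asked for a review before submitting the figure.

Change the legend to "recombined by E14.5," provided that stage is labeled, and image younger gonads. A first positive sample sets only an upper bound on onset, as does the published date. This driver can activate the reporter in essentially all Sertoli cells by E12.5, and the target protein can be gone about a day later. Both events may have finished before her series began, and imaging the whole organ cannot recover them.

The revision should proceed as follows.

1. Add E11.5, E12.5 and E13.5, keeping E14.5 to confirm loss. Sex E11.5 embryos by PCR because cords have not formed. If litters are limited, start at E12.5, go earlier if labeling is complete, and go later only while protein remains.
2. Clear Cre-positive reporter gonads with wild-type target alleles in parallel, to show labeling without knockout effects.
3. Segment on GATA4 or WT1 together with position inside cords. SOX9 may fade after deletion, which would drop affected cells from the count. Mask the PAX8-positive rete testis, where the driver is inactive.
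4. Use neighboring cells that express the factor to verify staining at each depth.
5. Compute, per embryo, the fraction of Sertoli cells with YFP and the fraction of YFP-positive cells without the factor. Give each transition as an interval, or as "by" the first stage if it is already complete.
6. Test excision by PCR on sorted fetal YFP-positive cells. Protein remaining at E12.5 does not mean the knockout failed, since it outlasts the gene. The birth samples are poor evidence because recombined cells may have died.

The support for early activity is narrow, covering one colony and one target with nothing before E12.5, and other laboratories report mixed results. She should check the timing in her own animals, including whether E11.5 is unlabeled.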